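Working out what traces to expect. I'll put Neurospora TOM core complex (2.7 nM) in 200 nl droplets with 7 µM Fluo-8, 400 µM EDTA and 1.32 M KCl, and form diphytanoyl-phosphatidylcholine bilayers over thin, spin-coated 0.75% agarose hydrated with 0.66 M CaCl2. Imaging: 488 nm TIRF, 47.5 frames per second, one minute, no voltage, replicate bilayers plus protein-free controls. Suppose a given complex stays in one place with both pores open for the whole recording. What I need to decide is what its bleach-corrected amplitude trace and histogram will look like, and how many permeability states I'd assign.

The spot is Fluo-8 reporting calcium that has crossed the pores, and TIRF excitation decays over roughly 100 nm, so brightness depends on membrane height as well as flux. Could undulations or an uneven calcium supply create a false second level?

To imitate closure of one pore, either would have to remove something like half the signal and hold it there for several frames. That needs a sustained height change of tens of nanometres. A tensioned bilayer resting on agarose fluctuates by roughly a nanometre or a few, and those motions are much faster than a 21 ms frame, so they average out. The 0.66 M calcium reservoir is enormous relative to what one complex passes, and the micrometre-scale plume settles within milliseconds. Local differences in agarose thickness could make one spot brighter than another, but a stationary complex samples the same environment throughout. None of this will generate steps.

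The bleach-corrected trace should therefore be flat and high for the whole minute, about 2,850 frames, with shot and camera noise around a constant mean. Its histogram should have one approximately Gaussian peak, well above the background of the protein-free bilayers, with no separate intermediate or dark population. The two pores lie far too close together to resolve, so their fluxes sum in a single spot.

I will assign one permeability state, the fully open level with both pores conducting.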